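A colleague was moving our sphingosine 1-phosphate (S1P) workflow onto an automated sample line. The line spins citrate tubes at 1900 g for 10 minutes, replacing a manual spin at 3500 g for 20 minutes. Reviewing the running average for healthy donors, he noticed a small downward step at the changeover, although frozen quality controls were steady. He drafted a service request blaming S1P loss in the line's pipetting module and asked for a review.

Hold the service request, count residual platelets, and compare the two spins with manual pipetting for both.

The draft assumes that gentler centrifugation could only raise S1P, leaving the pipettor to explain any drop. However, citrate blood spun for 20 minutes at 2000 g or more can yield slightly extra S1P. Release from deformed erythrocytes is a possible, unproven cause. Frozen controls skip blood separation and would miss this.

The counts decide what to expect. Ten minutes at 1000–2000 g can take out the much larger platelet contribution, but success varies from lab to lab without a known explanation. A modestly lower reading is expected only if both preparations are demonstrably platelet-poor.

Not every laboratory sees this behavior, so divide each volunteer's fresh blood between the centrifuges and calculate exp(mean(ln(line/manual))) with a confidence interval. If that ratio accounts for the step, multiply the old healthy mean by it to reset the chart. If it does not, compare automated and manual pipetting of a single plasma pool before calling the engineer.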